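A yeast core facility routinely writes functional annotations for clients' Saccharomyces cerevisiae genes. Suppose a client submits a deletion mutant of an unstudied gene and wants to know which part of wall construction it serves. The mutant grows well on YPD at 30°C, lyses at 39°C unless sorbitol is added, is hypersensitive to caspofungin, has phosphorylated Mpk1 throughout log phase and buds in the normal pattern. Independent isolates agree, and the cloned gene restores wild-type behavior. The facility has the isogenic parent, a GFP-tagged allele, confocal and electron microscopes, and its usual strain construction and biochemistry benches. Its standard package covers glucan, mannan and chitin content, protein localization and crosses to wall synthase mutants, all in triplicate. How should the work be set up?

Sorbitol rescues cells by reducing the osmotic difference across their surface, without repairing anything. Before choosing among wall polymers, it is therefore worth asking whether the fault lies in the wall or in the load it carries. A mutant that accumulated too much solute could stretch a sound wall, activate Mpk1, depend on extra glucan synthesis and burst when heated. The standard package might then mistake reinforcement for the lesion. Nothing supplied excludes this, although nothing shows it to be the likelier cause.

I would begin with glycerol, the solute yeast chiefly uses to adjust turgor. Measure it in unstressed mutant and parent, normalized to culture density, and follow their lysis in Zymolyase. Then test whether gpd1Δ gpd2Δ relieves the mutant's heat lysis and Mpk1 phosphorylation. Require agreement among these results, because remodeling can make even a faulty wall hard to digest. Suppression with high glycerol and slow digestion would direct the work toward glycerol production or export. The opposite pattern would send it on to composition, localization and synthase crosses.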